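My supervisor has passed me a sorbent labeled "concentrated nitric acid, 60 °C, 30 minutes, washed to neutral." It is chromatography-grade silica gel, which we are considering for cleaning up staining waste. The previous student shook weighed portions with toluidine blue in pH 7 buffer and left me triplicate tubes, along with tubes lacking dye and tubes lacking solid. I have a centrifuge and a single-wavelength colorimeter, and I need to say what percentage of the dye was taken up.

The step that matters most is to read particle-free supernatants against standards made in the same buffer. The colorimeter is adequate for that.

The label did make me pause, because the same treatment can cause trouble with biochar. Nitric acid attacks the char's carbon framework, which can then release brown fragments even after washing. These apparently associate with dissolved dye and move its band some 35 nm to longer wavelengths. A sorbent-only blank cannot repair that, and a percentage has to wait for full spectra. My solid, however, is silica. It has no carbon framework to break into such fragments, so I can follow the normal procedure.

1. I will centrifuge all the tubes alike and draw off the liquid without disturbing the pellets. Suspended silica would scatter light and make uptake look too low.
2. I will prepare dye standards in the pH 7 buffer and read them at the usual setting, keeping to the range where absorbance is linear with concentration.
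3. I will read the samples and the controls without solid, diluting with buffer where necessary. From each sample I will subtract the reading of the silica-only liquid at the same dilution.
4. I will convert the readings to concentrations and multiply by any dilution factor. The control without solid gives C0, which allows for dye lost to the tube walls, and each sample gives a residual concentration, Cf.
5. I will calculate percent adsorption as 100 × (C0 − Cf)/C0 and report the mean and spread of the triplicates, together with the dose, starting concentration, pH and contact time.

That figure can go straight to my supervisor as the uptake under these conditions.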